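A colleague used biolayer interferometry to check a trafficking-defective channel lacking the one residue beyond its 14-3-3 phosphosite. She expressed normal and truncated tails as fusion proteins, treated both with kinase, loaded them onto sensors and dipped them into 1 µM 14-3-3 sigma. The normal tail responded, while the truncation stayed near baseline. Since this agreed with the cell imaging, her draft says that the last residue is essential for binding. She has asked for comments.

The sensors may share the cells' weakness, because both relied on a kinase. This deletion can slow phosphorylation, so equal loading does not mean equal amounts of phosphorylated tail. One low concentration of a weakly binding isoform then makes a moderate affinity loss look absolute.

She should reload with synthetic phosphopeptides and anticipate a Kd only about 3 to 25 times the normal tail's. Few tails underpin that expectation, so she should titrate gamma or eta from 1 nM towards 100 µM, with unphosphorylated peptide on reference sensors. Plateau responses can be fitted to baseline + amplitude × P/(Kd + P), where P is protein concentration.

Phosphorylation needs its own experiment, comprising a brief kinase time course and phosphate-affinity gels of cellular protein, with phosphatase and serine-to-alanine controls.

I would also include a weak but functional related tail on the same sensors. The truncation may bind more tightly than it does, in which case the draft cannot attribute failed trafficking to affinity alone.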